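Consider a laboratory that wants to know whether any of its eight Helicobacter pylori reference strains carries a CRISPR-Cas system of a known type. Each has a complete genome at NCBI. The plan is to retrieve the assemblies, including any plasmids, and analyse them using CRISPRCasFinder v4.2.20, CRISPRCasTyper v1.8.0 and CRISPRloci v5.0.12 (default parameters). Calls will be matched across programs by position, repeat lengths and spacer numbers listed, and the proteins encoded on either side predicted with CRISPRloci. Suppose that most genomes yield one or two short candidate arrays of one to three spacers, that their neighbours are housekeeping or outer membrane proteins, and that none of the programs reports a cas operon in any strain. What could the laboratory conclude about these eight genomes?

Let's start with the size of what we're looking for. An H. pylori genome is roughly 1.6 Mb, with about 1,500 genes. A typical cas locus takes up roughly 4 to 10 kb, whereas an array of one to three spacers covers only about 100 to 250 bp. With complete assemblies and plasmids included, we have no contig gaps in which the larger object could hide.

Could default settings miss a real system? The programs share some methods and protein profiles, so we shouldn't count them as three independent votes. However, those profiles recognise Cas families across very distant bacteria, including Cas9 in Campylobacter and other Helicobacter species, and a GC content near 39% poses no special difficulty. To lose a typical type II system, we would have to miss a Cas9 of roughly 1,000 residues and a well-conserved Cas1 of roughly 300 together. Its array would also have to be missed or lie elsewhere, since our candidates sit among ordinary genes. That is very unlikely for a known type.

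Now let's ask whether the arrays themselves could mislead us. A one-spacer call needs little more than two similar stretches of about 30 bp separated by a similar distance. Across 1.6 million positions in a repeat-rich genome, particularly around outer membrane protein genes, one or two such hits are unsurprising. Active arrays often hold ten or more spacers. Agreement between programs confirms that the repeats exist, but says little about their function.

So we can conclude that none of these eight genomes, as deposited, carries a recognisable CRISPR-Cas system of a known type. We would list the short candidates as low-confidence CRISPR-like repeats without associated cas operons, most likely ordinary repeats or possibly orphan remnants. The conclusion doesn't extend to every H. pylori strain or to undescribed types of system.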